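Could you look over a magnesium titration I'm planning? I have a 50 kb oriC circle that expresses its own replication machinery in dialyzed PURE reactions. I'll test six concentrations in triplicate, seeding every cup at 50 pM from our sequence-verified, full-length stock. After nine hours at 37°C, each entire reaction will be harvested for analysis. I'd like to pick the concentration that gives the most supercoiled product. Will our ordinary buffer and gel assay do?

Yes, they will. Circles of this kind accumulate smaller DNA byproducts when one bulk reaction seeds the next, with the extra bands showing up after about two rounds. That is the setting in which 8% dextran is useful. Your cups each start from verified stock and end after one incubation, so no product is carried forward, and you can use your ordinary buffer.

Set each magnesium concentration in both the reaction and its feed, and keep the other components constant. At harvest, dilute a sample fivefold into replication buffer containing supercoiling and repair enzymes and 0.2 mg/ml RNase A. Incubate it for 15 minutes at 37°C and run it on 0.5% agarose beside a dilution series of the starting circle. Expect some linear DNA and some signal in the wells.

Quantify the full-length supercoiled band, correct for the dilution, and divide by the 50 pM input to get fold amplification. Plot the triplicates against magnesium concentration and choose the condition with the highest mean yield.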